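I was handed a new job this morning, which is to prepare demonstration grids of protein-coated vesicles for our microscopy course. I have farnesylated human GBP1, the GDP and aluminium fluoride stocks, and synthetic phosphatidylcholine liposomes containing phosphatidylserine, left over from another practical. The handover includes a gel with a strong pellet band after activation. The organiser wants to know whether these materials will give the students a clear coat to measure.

I can't promise that from the gel, since activated GBP1 makes polymers that pellet without membranes. Nor does the PS reassure me. Folch I is anionic, yet it leaves the protein mostly in free discs and stacks, even with extra PS or PI(4,5)P2. I don't know which way this synthetic blend will go.

So my priority is to get brain polar lipid extract, which should give coats. Folch with 25% cholesterol is my fallback. Results elsewhere are mixed, so I'll verify even those.

I'll compare the blend, polar extract and plain buffer, using 10 µM protein and 0.5 mg/ml of each lipid. For FRET, I need fresh vesicles with 0.5% rhodamine-PE and Alexa Fluor 488 near GBP1's C-terminus. I'll excite at 495 nm, remove the directly excited rhodamine signal, and watch for I590/(I590 + I520) to increase after activation.

Then I'll stain tenfold dilutions and search the gaps too. Students could easily mistake 59 nm discs for little coated vesicles. They will get whichever sample shows both increased FRET and a membrane-hugging fringe near 28 nm.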